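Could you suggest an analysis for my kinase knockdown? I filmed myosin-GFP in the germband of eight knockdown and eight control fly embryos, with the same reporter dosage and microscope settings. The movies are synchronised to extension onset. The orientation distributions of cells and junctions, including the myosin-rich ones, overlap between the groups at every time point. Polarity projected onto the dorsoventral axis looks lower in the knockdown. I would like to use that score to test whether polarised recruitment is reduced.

Your projected score is suitable. Such scores mislead when one group's enriched junctions point in different directions from the other's, as can happen when a tissue-scale pull turns them towards the scoring axis. Better alignment then passes for extra recruitment. Your orientation distributions match throughout, so projection discounts both groups by the same factor, and a difference reflects polarity strength.

Go ahead and average the score over cells within each embryo at each time. Plot all the embryo traces together with the group means. Choose a comparison window on developmental grounds, such as the fast phase of extension, and obtain one mean per embryo. Then report the difference between groups with its confidence interval, using a Welch's t-test if you need a test. Show mean junctional myosin density alongside it, so readers can see whether overall levels have fallen too.

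If the reduction holds up, you can describe it as weaker polarised recruitment. Evidence on how mechanics contributes to recruitment varies between labs, so test that directly before proposing that your kinase responds to force.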